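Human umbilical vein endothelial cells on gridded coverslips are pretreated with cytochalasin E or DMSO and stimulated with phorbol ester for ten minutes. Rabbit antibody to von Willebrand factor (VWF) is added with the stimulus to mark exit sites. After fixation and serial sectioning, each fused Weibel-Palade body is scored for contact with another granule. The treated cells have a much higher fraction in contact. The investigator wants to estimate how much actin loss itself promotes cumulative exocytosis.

The antibody went in with the stimulus, so it could trap VWF while granules were emptying. A fused granule normally expels its cargo, and its membrane is retrieved through clathrin-coated buds. Without actin it can stay open for minutes, yet cumulative fusion does not increase. When antibody also holds the cargo, retrieval probably stalls, leaving fusion machinery available to the next granule. That last step is inferred.

Let d and a equal 1 when drug and antibody, respectively, are present during stimulation, and 0 otherwise. The fraction in contact is then

F(d,a) = B + Dd + Aa + Ida,

where B is the baseline, D and A are the separate effects, and I is their interaction.

The existing comparison gives F(1,1) − F(0,1) = D + I. Matching the antibody removes A but leaves I. Here D and A are expected to be small, while I can lift the fraction from roughly a tenth towards half, so a normal-looking control proves nothing.

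Separating the terms requires both antibody-free arms. Run all four together, identifying fused granules after fixation with anti-VWF and 10 nm gold, without permeabilisation. Then

D = F(1,0) − F(0,0), and

I = [F(1,1) − F(0,1)] − D.

Report D as the effect of actin disruption, and read a large I as obstructed release.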